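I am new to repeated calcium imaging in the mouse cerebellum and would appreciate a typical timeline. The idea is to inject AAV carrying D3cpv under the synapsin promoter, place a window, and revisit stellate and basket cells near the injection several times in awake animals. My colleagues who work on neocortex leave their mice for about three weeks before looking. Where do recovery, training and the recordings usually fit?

Fix the last recording first, because these cells can die before your colleagues would even look. They are bright enough by days 3–4, but may be usable only to around day 6. Mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before the virus) roughly doubles that.

With injection as day 0, aim to finish by day 5 without mannitol or day 10 with it. Start no later than deadline − (sessions − 1) × spacing. Two sessions four days apart, for instance, require mannitol and a start by day 6.

Do handling and apparatus familiarization before surgery. Allow about three days of recovery, then introduce head fixation and map cells if the animal is well. Longer training calls for an earlier headplate surgery.

Treat these dates as provisional, since evidence is sparse and lower titers or more distant cells may allow much longer. In a pilot, revisit cells every two to three days from day 3, and set your deadline two to three days before beading, swelling or disappearance. Repeat the stacks at every real session and three days after the last. Moderate brightness does not establish health.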